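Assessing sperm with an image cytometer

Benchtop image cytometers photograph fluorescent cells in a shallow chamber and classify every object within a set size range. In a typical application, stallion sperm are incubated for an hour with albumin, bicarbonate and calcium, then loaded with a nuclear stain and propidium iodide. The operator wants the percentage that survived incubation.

The size limit biases this count. Motile sperm agglutinate in such media and are rejected as oversized objects, leaving dead cells overrepresented, potentially by tens of percentage points. Forcing living cells apart would injure them. Instead, label for 30 minutes with a fixable viability dye the instrument can detect, and fix in 2% paraformaldehyde. Disperse with 1% Triton X-100 for 10 minutes and then Accumax, washing before each. Because this preparation comes from flow cytometry, verify that your images show single cells and that viability roughly matches or exceeds separately measured motility.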